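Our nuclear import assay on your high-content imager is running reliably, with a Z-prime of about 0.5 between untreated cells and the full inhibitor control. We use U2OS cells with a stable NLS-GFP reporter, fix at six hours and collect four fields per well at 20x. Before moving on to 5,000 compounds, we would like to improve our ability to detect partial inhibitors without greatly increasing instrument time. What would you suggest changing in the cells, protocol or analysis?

I would start with the analysis, because you can test it on existing images. With similar control variances, a Z-prime of 0.5 puts a three-standard-deviation cutoff at about 25 percent of the full effect, so reducing noise directly buys you weaker hits.

Measure the background-subtracted log nuclear/cytoplasmic ratio per cell, using a slightly eroded nucleus and a narrow cytoplasmic ring. Exclude mitotic, dying, saturated and very dim cells. Compare the well median with the fraction of cells beyond the DMSO 95th percentile, and normalize within plates.

Choose between these using a pilot plate with your inhibitor at roughly 20, 30 and 50 percent effect, with at least 16 wells each. On that plate, try 10x with two fields, which covers twice the area in half the images and usually resolves U2OS well enough. Aim for at least 500 cells per well.

If expression varies widely, sort or clone a uniform, moderately dim population. Match DMSO throughout, keep fixation timing consistent, and rest freshly seeded plates for 30 minutes at room temperature to reduce edge effects.

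If partial inhibition still barely registers, the steady-state readout is probably the limit. A shuttling NLS/NES reporter, fixed partway through nuclear accumulation after leptomycin B, reports import rate more directly, but needs revalidation. Spare importin may also buffer partial inhibition, so another fallback is a partial importin beta knockdown that leaves untreated import normal. The gain is uncertain, so keep it only if low inhibitor doses separate better from DMSO on the pilot plate.

For the screen, use a permissive cutoff and retest the top 2 to 3 percent in dose response, flagging toxic and fluorescent compounds.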